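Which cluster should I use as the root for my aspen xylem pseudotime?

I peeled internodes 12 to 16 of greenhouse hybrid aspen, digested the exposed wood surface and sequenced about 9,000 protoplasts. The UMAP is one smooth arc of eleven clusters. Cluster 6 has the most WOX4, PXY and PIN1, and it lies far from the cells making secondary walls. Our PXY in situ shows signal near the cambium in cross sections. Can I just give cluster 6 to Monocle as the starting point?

Best answer: Not yet, because cluster 6 could be ray parenchyma, an endpoint. Most cambial initials leave with the bark, and poplar rays express all three genes, so rooting there could reverse the ray lineage. Your in situ cannot exclude this, since rays cross young xylem. Rays would also plot far from vessels and fibers. Identify the endpoints first.

1. Laser-microdissect reference cells for RNA-seq, ideally from matching internodes. Take fibers from transverse sections, pitted vessels from tangential sections, and rays only from the center of tangential sections, because peripheral rays overlap fibers. Collect three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections. Rays take roughly six times longer.

2. Correlate every cluster with each reference across the whole transcriptome. Also count shared upregulated genes, using adjusted P below 0.05 and at least twofold enrichment. Assign identities where both measures agree. This step matters most.

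3. Confirm photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression is normal in rays.

4. Check ANT and PEAR1. Their near absence suggests that initials and phloem were peeled away.

5. Trace each endpoint's upregulated genes backward, seeking separate ray and fusiform origins. Their intermediates look so alike that your arc could hide both lineages. Meristem gene sets should peak at the origins, and wall genes should rise toward vessels and fibers. Compare this order with expression in serial tangential sections, using HD-ZIP III only as support.

If you cannot get references, check cluster 6 for photosynthesis genes and repeat the in situ tangentially. If those genes are enriched and the signal follows rays, call it putative ray parenchyma and point development toward it. If the evidence is ambiguous, omit the label and arrows.

Results from other labs are mixed, so test this in your aspen. Any origin remains a hypothesis without lineage tracing.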